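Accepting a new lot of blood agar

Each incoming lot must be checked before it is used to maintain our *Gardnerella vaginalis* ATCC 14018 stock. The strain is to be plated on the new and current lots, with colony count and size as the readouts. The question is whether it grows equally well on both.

A hasty report on this strain's fermentation would wrongly say that *G. vaginalis* makes no formate, since ATCC 14018 secretes none detectably while UPII 315-A does. Here, however, its growth is compared only with its own, so the usual procedure is right.

1. Plate dilutions of one suspension on both lots in triplicate, so that inocula match.
2. Incubate the plates together, so that only the agar differs.
3. Compare colony counts and sizes, because these show how well each lot supports growth.
4. Accept the lot if ATCC 14018 meets the normal limits.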